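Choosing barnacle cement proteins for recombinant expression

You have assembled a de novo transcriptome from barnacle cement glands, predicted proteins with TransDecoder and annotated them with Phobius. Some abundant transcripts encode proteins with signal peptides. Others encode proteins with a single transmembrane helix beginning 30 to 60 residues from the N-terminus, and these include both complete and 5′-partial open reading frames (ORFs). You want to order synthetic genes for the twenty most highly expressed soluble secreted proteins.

A lone helix just inside an unverified N-terminus may be a displaced signal peptide. TransDecoder can choose a start too far upstream, or translate from the transcript's edge when no in-frame stop intervenes. The added residues can make Phobius read the signal peptide's hydrophobic core as a membrane helix. Ranking only the current positives could therefore leave major cement proteins off your order.

To fix this, correct the starts before ranking.

1. Make sure Phobius has seen every ORF. A 5′-partial ORF may hold a whole protein, and a complete one may start incorrectly.
2. Collect proteins that lack a signal peptide but have a helix beginning within about 70 residues of the N-terminus.
3. Search upstream from that helix for the closest methionine. Delete everything before the methionine and log the edit. If there is none, mark the protein unresolved.
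4. Run Phobius again, accepting the new start only if a signal peptide appears.
5. Flag these rescues and combine them with the original positives. Only then remove proteins that still have transmembrane helices.
6. Rank the combined set by expression, and design the genes from the corrected sequences.

Before ordering a rescued gene, remember that a trimmed membrane anchor can also pass as a signal peptide. Check that homologs start near the new methionine and do not conserve the deleted stretch, and confirm the cleavage site with a second predictor. Any proteomic peptides from that stretch count against the edit.

The 70-residue window is untested, and error rates are unknown, so be especially wary of rescues without homologs. Plot the fraction rescued against original helix position, and extend the window if rescues are still common at its edge. If an expected protein remains missing, its signal peptide may be absent from the assembly, or it may be secreted without one. Trimming fixes neither problem.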